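Antibody pulldowns are used to ask whether a kinase changes a protein complex. If the kinase binds very few complexes, capturing them all shows nothing, because the unaltered majority swamps the signal. Capturing the kinase exposes the change. In general, a flat aggregate says little about its individual components.

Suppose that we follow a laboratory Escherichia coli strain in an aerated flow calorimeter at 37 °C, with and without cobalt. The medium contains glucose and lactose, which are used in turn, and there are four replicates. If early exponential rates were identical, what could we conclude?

Once more a single readout stands for several components, and those that stay fixed or counteract others can hide a response.

- The bulk pulldown corresponds to a whole-run average, while the early rate goes further and omits lactose growth entirely.
- The unaltered majority corresponds to glucose growth.
- The bound minority might correspond to lactose growth.

We could conclude only that net early growth was unchanged. Calling cobalt inert might overlook a strong effect, though none is established here.

An inhibitor can reshape a later phase, and, unlike simple dilution, it can also shift maximal rate and affinity in directions that cancel. Each phase therefore needs two parameters. Plot heat flow against cumulative heat, separate the glucose and lactose phases, and confirm that heat follows biomass in each. Fit maximal rate and apparent nutrient affinity, then compare both with the same phase of the cobalt-free control.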